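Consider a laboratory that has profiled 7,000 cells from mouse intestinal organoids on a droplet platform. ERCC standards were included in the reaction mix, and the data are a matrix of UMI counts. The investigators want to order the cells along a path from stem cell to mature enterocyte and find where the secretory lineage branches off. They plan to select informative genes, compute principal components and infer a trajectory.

A trajectory reflects the genes supplied to it, so the noise threshold used to select them matters. A curve fitted to ERCCs can set it too high, because spike-ins can be much noisier than endogenous transcripts, whose technical noise is almost Poisson once depth is accounted for. Fitting the cells' own genes absorbs differentiation itself. Either choice can discard abundant lineage markers.

Calculate the baseline instead. Delete the ERCC rows, then total the remaining counts N_i in each of the n cells. For a gene with unlogged counts k_i, compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Sampling alone predicts V = M. Compare V/M with ratios from repeated Poisson(N_i × M) simulations, control the false discovery rate, and carry genes with a substantial excess into the principal components.

Support comes from few controls, and laboratories disagree. Check that weak genes follow V = M on logarithmic axes, ideally alongside a uniform RNA control. Leave the excess among abundant genes in place, although uneven lysis may contribute to it.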